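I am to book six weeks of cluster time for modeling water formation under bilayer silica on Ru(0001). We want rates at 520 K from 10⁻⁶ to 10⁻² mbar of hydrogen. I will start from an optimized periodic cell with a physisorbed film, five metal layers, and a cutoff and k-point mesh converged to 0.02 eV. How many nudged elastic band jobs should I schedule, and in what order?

Ordinarily I would reserve time for numerical convergence, but 0.02 eV is already good enough.

What the job count does assume is one barrier per step, beneath a layer that nothing fastens locally. Let such a layer move in a periodic cell and the whole infinite sheet follows each intermediate. Hold it, and I forbid motion that might be real. The barriers can differ, probably because transition states meet different parts of the cover.

With silica that can mean about 0.7 eV: pinning hinders OH + H but speeds water escape. A relaxed-only schedule could have me predicting trapped water at our highest pressures, with no time left to learn whether that depends on sliding.

So I will book every step twice under the film, fully relaxed and with film x and y fixed at their starting values while z relaxes. Surface steps get a third run on bare metal. Hydrogen entry through both layers goes first, since it can control the low-pressure rate, followed by the surface steps and water escape. The last week goes to two separate kinetic models, to find the pressures at which I must report a range.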